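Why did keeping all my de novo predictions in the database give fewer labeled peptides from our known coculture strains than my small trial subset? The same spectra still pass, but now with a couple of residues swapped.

Most likely, erroneous de novo sequences are outcompeting your strains' true peptides. Swapping two neighboring residues preserves the mass and changes only the fragments from cleavage between them. If those are missing, the wrong version can tie or win on a noise peak, especially as it was predicted from that very spectrum. It passes the FDR filter because it is nearly right, but no longer maps to a strain, so its label goes uncounted. Your small subset simply contained fewer such rivals.

To confirm, compare both sequences for about twenty affected scans. Expect nearly equal scores and no convincing fragments supporting the swap. A real variant would have clear distinguishing ions.

Filter the predictions before searching, starting above 0.99 if they came from Casanovo. You'll discard some true peptides, but can gain more by removing their rivals. The best cutoff depends on your software and spectra, so rerun the search at several and keep the one giving the most replicated labeled peptides from your strains.

Since the strains are known, you can also search their proteomes plus contaminants first, at 1% FDR. Search only the unassigned spectra against the filtered de novo peptides, with separate decoys and FDR. Remove predictions matching a reference peptide after treating I and L as equal or allowing a same-mass change over two or three residues. Either way, repeat the search and isotope analysis, since deleting variants from the final table won't restore the displaced matches.

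If the count stays low, check whether the larger database also tightened the search score cutoff. Unless you're looking for contaminants or missing genes, the reference-only search is all this coculture needs.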